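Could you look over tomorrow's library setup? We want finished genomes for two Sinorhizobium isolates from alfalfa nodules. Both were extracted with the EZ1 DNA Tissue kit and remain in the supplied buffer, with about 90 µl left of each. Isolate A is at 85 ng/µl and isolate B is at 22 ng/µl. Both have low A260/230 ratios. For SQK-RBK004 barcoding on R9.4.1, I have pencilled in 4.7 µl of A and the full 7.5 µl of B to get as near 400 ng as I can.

Change both volumes. The buffer goes into the transposase reaction along with your DNA, and EZ1 eluate reportedly inhibits the preparation above 2 µl. Sodium azide is the suspected cause. Missing 400 ng is the smaller risk, since roughly 125 ng can be enough to close a chromosome.

For A, combine 2 µl with 5.5 µl of nuclease-free water and barcode the resulting 170 ng. The buffer itself lowers A260/230, so that reading is no reason to purify it.

For B, 2 µl supplies just 44 ng, so exchange the buffer. Add an equal volume of AMPure beads to the extract, mix by flicking, wash, and elute in about 20 µl of water. Measure the concentration again. Take 400 divided by that concentration, up to 7.5 µl, and fill any remaining volume with water.

Aim for at least 50× coverage per isolate. These input figures rest on thin evidence from another species, so consider running A at several volumes beside a bead-cleaned control, each under its own barcode.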